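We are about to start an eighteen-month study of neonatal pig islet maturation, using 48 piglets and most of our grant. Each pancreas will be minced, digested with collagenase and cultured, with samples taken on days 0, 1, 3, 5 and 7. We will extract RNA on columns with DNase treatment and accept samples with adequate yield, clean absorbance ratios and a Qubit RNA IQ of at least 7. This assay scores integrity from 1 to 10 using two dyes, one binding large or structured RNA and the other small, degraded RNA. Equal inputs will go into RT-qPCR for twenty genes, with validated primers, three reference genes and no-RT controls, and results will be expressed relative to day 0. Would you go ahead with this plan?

Most of this looks sound, so let's see where it could give way. Genomic DNA is covered by DNase and the no-RT controls, and the primers are validated. Changing cell composition will affect interpretation, but endocrine enrichment is partly what you are following. That leaves the assumption that an IQ of 7 means comparably intact RNA on every day.

Suppose it doesn't. Pancreas is known to be rich in ribonucleases, and acinar tissue largely dies away during these cultures. Your day 0 material is freshly minced, warm from digestion and at its most exocrine, while day 7 material should be much cleaner. Degradation could therefore track time, with the worst damage in the baseline that every result is divided by.

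Would the assay catch that? You say one dye binds large or structured RNA. Most RNA is ribosomal, and its fragments can remain folded after cleavage, so a sample might score well despite enough cuts to impair RT-qPCR. I am inferring that from the chemistry, and I don't know how large the effect would be here. Yield and absorbance won't help, since fragments still absorb normally.

The best counterargument is that short amplicons tolerate damage and three reference genes should cancel the losses. Neonatal pancreas is also less enzymatically active than adult tissue. But normalisation only cancels losses shared equally, and transcripts and amplicons differ in vulnerability. The references could even agree with each other while a more vulnerable target appears to rise, just as you would expect during maturation.

I think poorer early RNA is likely, and the score missing it is a real though unproven risk. With most of the grant at stake, I would hold the full launch and take two or three piglets through the exact time course, running the same extracts on both Qubit and capillary electrophoresis. If the traces are comparably intact across days, go ahead as planned. If early samples are smeared despite passing, fix their collection and lysis, and accept samples by electrophoresis, before committing the remaining animals.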